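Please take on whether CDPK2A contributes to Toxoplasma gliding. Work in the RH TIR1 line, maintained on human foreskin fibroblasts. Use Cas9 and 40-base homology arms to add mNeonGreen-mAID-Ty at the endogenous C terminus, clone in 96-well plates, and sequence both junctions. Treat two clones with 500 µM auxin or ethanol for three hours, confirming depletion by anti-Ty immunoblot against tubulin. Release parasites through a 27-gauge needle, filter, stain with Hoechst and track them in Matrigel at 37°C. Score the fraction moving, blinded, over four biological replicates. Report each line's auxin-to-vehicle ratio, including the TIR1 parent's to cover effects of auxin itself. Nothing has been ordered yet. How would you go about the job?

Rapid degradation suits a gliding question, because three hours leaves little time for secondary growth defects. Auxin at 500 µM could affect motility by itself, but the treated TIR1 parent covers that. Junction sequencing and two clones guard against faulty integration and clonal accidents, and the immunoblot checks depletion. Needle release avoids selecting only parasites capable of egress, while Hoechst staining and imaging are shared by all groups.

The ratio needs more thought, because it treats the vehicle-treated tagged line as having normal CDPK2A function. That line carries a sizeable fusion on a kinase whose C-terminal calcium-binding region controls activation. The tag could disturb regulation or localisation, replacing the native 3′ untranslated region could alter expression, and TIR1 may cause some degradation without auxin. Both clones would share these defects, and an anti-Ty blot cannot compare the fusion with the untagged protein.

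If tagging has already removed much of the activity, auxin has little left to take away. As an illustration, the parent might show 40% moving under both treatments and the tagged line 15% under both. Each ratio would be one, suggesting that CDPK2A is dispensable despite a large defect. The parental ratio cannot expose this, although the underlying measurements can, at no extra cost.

Finding that defect after cloning would still leave the question unanswered, so how much of the tag does this experiment need? The degron removes the protein and Ty reports its loss. Tracking uses Hoechst, and clones are identified by their junctions. Nothing requires mNeonGreen, yet at about 27 kDa it supplies most of the added mass. It may be tolerated, but it risks weakening the vehicle control for little return, and nothing has been ordered.

The job should proceed with two changes. Order the template with only a linker, mAID and Ty, identifying clones by PCR and sequencing. Then, because even a small tag can do harm, compare the absolute fraction moving in vehicle-treated clones with the parent's in the same Matrigel runs before interpreting any ratio.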